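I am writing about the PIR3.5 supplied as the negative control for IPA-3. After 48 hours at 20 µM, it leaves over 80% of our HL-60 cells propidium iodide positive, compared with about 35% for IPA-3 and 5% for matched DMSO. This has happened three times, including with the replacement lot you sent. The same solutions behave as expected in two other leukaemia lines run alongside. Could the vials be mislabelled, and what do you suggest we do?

Mislabelling is very unlikely. The same solutions behave correctly in two other lines, and a second lot gave the same result. PIR3.5 can itself be much more toxic than IPA-3 to HL-60 at this dose, while sparing other lines, so it needs validating in each. It is a control for lack of PAK inhibition, but it remains a reactive disulfide and can have effects of its own. Why HL-60 is so sensitive is unknown.

For this line, plan on an unrelated group I PAK inhibitor, such as G-5555 or FRAX597, supported by PAK1 and PAK2 knockdown. Judge knockdown by the remaining phospho-PAK, which can stay high after most of the protein has gone.

To see whether the pair is usable at lower doses, titrate both compounds at 1.25, 2.5, 5, 10 and 20 µM, with matched DMSO. Keep serum constant and fix the density at around 300,000 cells per ml, since sparser cultures can accumulate more IPA-3 per cell. Read annexin V and propidium iodide at 6, 24 and 48 hours, and blot for phospho-PAK1/2 (Ser144/Ser141) and total PAK after two hours, before cells start dying. If PIR3.5 kills without lowering phospho-PAK, that supports PAK-independent toxicity. If you find a dose and time at which IPA-3 lowers phospho-PAK and PIR3.5 is harmless, you can use the pair under those conditions.

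Keep reducing agents such as beta-mercaptoethanol out of the medium. Rescue with N-acetylcysteine would also be hard to interpret, since it can react directly with both compounds. It is worth checking the culture's identity and mycoplasma status if you haven't recently.

Please report the PIR3.5 result, but don't subtract it as background or take it to mean that IPA-3 acts off-target, because the two need not share side effects. Attribute the 35% death to PAK only if another inhibitor or knockdown suppresses PAK activity comparably and also kills. The control remains usable in your other two lines, though it cannot prove specificity. If you need identity confirmed for publication, send us both lot numbers and ask for the NMR data, as mass alone cannot distinguish these isomers.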